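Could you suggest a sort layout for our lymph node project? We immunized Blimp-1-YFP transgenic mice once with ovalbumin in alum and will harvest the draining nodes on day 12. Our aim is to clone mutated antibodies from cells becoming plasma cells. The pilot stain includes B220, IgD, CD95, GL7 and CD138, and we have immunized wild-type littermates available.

Build the layout around a plot of GL7 against YFP, drawn from all B220-positive, IgD-low, CD95-positive cells. GL7 appears to fade as Blimp-1 increases, so requiring it would cost you mutated cells further along in differentiation. Ignoring it altogether would let in dim cells with mostly germline antibodies.

Set the YFP threshold on your littermates' germinal center cells, and split the positives into dim and bright, using the appearance of CD138 as a guide. Collect GL7-positive dim, GL7-positive bright, and GL7-low or negative bright cells. Reject GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells, but never reject on CD138 alone. Index-sort straight into PCR plates, because bright cells grow poorly on feeders.

These gates rest on limited work with spleen, sheep red cells and a GFP knock-in, so your system needs its own check. Sequence a few cells from every fraction, including the rejected ones, and keep fractions where most cells exceed the error background of follicular B cells. Test the cloned antibodies for ovalbumin binding, since mutation does not prove specificity.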